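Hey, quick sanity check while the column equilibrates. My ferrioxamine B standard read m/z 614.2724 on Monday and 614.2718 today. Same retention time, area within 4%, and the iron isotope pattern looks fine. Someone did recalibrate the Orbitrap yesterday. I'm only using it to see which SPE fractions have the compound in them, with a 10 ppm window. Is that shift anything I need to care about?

No, that shift is nothing to worry about. It is 0.0006 m/z, or about 1 ppm, which is normal for an Orbitrap from day to day, especially after a recalibration. The calculated value for protonated ferrioxamine B is 614.2721, so your readings sit about 0.5 ppm either side of it, and the retention time, area and isotope pattern all agree.

Center your 10 ppm window on 614.2721 and run the fractions once the column is ready.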